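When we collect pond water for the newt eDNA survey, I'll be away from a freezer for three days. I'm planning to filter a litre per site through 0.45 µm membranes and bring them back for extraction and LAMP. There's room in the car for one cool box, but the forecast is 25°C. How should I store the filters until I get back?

I'd preserve each filter in ethanol as soon as you've filtered, which will hold the DNA for three days at 25°C without relying on ice.

Pull air through until the membrane has no standing water, fold it dirty side inward with clean forceps, and submerge it in 96 to 100% molecular grade ethanol in a screw cap tube. About 4 mL in a 5 mL tube suits a 47 mm filter. Avoid denatured alcohol. Keep the tubes upright in the shaded cool box, then transfer them to −20°C. Before extraction, let the ethanol evaporate completely because it inhibits LAMP. Spin down any shed sediment and extract that too.

Silica gel is a good alternative if you'd rather not carry flammables, and is my choice for cellulose nitrate or mixed ester membranes, which can soften in ethanol. Put each filter in a clean paper envelope inside its own sealed bag with about 30 g of indicating beads. Longmire's buffer also works at ambient temperature and suits enclosed cartridges, but extract the buffer too, since DNA passes into it.

Use fresh gloves and forceps at each pond, and filter a litre of bottled water daily as a field blank. If a membrane clogs, use a second and record the volumes. Label in pencil, since ethanol removes marker ink.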